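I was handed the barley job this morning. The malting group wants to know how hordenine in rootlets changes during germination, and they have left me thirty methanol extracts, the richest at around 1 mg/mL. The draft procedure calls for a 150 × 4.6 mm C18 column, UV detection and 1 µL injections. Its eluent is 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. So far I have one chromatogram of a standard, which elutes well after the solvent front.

My first instinct is that one microlitre cannot matter in a void volume of about 1.5 mL. But hordenine is a small polar base, and I am relying on a dilute chaotropic anion to hold it back. In that regime, even this little methanol can deform a peak differently on each run. One well-retained standard tells me nothing about that.

I will therefore remake the aqueous component with 20 mM salt. I will also evaporate aliquots and redissolve them in mobile phase, checking recovery, and prepare the standards to match. If retention gets too long, I can add acetonitrile or warm the column while leaving the salt alone. Were I stuck with both methanol and 5 mM, I would drop to 0.5 µL.

These amounts are borrowed from nicotine, and I don't know the threshold for hordenine. Before starting the series, I will superimpose six runs of the richest extract and inspect shoulders, width and tailing alongside area. If they wander, I will compare methanol with mobile phase at equal load, then change volume at fixed mass to distinguish solvent effects from overload.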